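Silencing Sec22b is meant to reveal whether immune cells need deliveries from the endoplasmic reticulum to present antigens. However, it can also nearly eliminate vesicles holding IRAP, an enzyme that supports presentation, perhaps by sending it astray. Routine markers miss this, so the deliveries may seem more important than they are.

In general, a tool can hit its target and still damage something else that feeds the same measurement.

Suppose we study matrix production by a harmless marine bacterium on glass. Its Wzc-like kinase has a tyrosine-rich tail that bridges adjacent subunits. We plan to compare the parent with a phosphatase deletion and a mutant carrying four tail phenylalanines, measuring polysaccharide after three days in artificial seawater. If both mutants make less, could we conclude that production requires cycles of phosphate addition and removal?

Half of that argument depends on altering a multipurpose part, where an unintended loss can pass for the intended one.

| Part | Immune cell | Bacterium |
|---|---|---|
| Intervention | Sec22b silencing | Tyrosine replacement |
| Intended loss | Delivery route | Phosphorylation |
| Possible additional loss | IRAP vesicles | Subunit bridge |
| Overstated need | Delivery | Phosphate cycling |

The bridge probably depends on a free tyrosine hydroxyl, which phosphate covers and phenylalanine lacks. Both mutants might therefore represent the same state, and simple inhibition would be mistaken for cycling. Evidence for this comes from one organism.

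Because tail replacement can imitate phosphorylation, checking additional markers, as one would for IRAP, cannot give the direction. Keep the tyrosines and change the Walker A lysine to alanine, both in the parent and in the phosphatase deletion. If the two new strains match and exceed the parent's output, phosphorylation is inhibitory. If kinase inactivation also lowers output, cycling remains possible, but blot for kinase abundance and consider impaired nucleotide binding before claiming it.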